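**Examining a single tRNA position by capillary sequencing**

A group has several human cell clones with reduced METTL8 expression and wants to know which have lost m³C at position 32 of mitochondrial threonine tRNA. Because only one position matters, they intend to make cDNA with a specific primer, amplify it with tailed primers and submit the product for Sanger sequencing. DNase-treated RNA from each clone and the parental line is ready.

The PCR primers flank the modified base, so only cDNA that passes it can appear in the trace. The reverse transcriptase must both cross m³C and miscopy it.

ProtoScript II does both, despite descending from M-MuLV. Choosing HIV-1 RT for its low fidelity, or RT-1306 for its m¹A bypass, relies on properties that need not carry over to m³C.

Incubate RNA and primer with ProtoScript II, its supplied buffer, 1 mM dNTPs and 10 mM DTT at 42 °C for an hour. Continue at 35 °C for 16 hours, a precaution of uncertain benefit. Process an AlkB D135S-treated aliquot alongside. After PCR, estimate the mutation rate at position 32 as non-C peak height divided by total peak height, read in the tRNA's orientation. Parental RNA should give a prominent T peak that AlkB nearly abolishes. A lower rate in a clone indicates relatively less m³C, while absolute occupancy requires calibration.

Enzyme rankings here are thinly supported and may shift with sequence or magnesium. Since these traces hide stops, check bypass by extending a labeled primer on synthetic m³C RNA.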